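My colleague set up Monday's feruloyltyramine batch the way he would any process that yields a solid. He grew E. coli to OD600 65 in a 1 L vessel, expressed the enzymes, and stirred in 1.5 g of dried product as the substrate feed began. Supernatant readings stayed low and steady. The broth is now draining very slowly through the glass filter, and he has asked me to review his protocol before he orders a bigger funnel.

The first thing to change is the 1.5 g of product. It acts as seed, and although seeding often gives larger crystals elsewhere, in this culture it can give a broth that blinds the filter. The steady readings show only that supersaturation was suppressed, which does not guarantee an easy harvest. Crude precipitate is no better than pure material. Neither increases the yield of the conversion or stops respiration from dipping, although recovery from the dip may be easier.

He should repeat the batch with no added solid. Dissolved product will rise to roughly 1.4–2 mM before precipitating on its own, and CO2 output will roughly halve before returning within a few hours. He should then filter on the day of harvest, under vacuum, using 16–40 µm sintered glass.

Seeds may divide growth among many small particles, but that explanation is unconfirmed, and the effect itself has little replication behind it. Recording filtration time and recovered mass for both batches will show whether he needs a new funnel at all.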